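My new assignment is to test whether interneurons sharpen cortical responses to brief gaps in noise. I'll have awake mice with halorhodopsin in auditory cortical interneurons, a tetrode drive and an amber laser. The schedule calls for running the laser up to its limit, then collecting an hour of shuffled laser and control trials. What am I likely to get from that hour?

I could get an hour without a valid control. Strong halorhodopsin silencing can remove sound responses and leave this cortex lastingly bursty, and shuffled trials would all share that state. It's just one lab's unquantified observation, and labs don't all agree, so I need my own check.

I'll record gap responses and spontaneous activity before switching the laser on. Since power doesn't tell me silencing strength, I'll creep up from dim pulses and stop when spontaneous firing first clearly climbs. I'll trust the session only if unlit rates, bursting and gap responses match that baseline after calibration and at the finish.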